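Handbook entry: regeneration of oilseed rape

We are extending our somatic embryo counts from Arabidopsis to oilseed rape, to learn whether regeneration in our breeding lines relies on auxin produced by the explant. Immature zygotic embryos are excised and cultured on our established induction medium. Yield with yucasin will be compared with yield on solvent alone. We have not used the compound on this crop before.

1. Pilot yucasin both from excision and after one inhibitor-free day. Immediate exposure can kill all Arabidopsis explants, but that observation comes from one laboratory and may not hold for rape.
2. Transfer all groups, including solvent controls, on day 1 to equalize handling.
3. Score survival separately from yield, because healthy controls cannot show that treated tissue lived.
4. Adopt a schedule and dose that keep explants growing, since death exaggerates the apparent auxin requirement.
5. Report any zero with unknown survival as inconclusive, and repeat with the delay.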